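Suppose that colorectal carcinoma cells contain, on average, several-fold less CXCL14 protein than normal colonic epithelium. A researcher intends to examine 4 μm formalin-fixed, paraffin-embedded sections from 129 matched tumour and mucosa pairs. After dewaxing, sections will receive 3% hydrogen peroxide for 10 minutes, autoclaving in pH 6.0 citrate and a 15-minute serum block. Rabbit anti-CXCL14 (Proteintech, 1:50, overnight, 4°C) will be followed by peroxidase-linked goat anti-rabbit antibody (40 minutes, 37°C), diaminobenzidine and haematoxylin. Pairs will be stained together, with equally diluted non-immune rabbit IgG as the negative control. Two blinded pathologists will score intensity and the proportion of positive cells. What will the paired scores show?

The brown deposit reports peroxidase activity, so it is worth asking what besides antibody bound to CXCL14 could generate it. Red cells and granulocytes have their own peroxidase activity, but the peroxide step should quench most of it, and any remainder would appear with non-immune IgG. Endogenous biotin is irrelevant because your secondary carries the enzyme directly. Stromal and immune cells may contain real CXCL14, but pathologists can distinguish them from carcinoma and normal epithelium on counterstained sections.

A real difference could also be hidden by overstaining. An overnight incubation at 1:50 is fairly generous, diaminobenzidine saturates, and non-immune IgG cannot reveal cross-reactivity specific to the primary. However, to erase a several-fold difference, saturation or background would have to push both tissues into the same scoring category in most pairs. Nothing here suggests that, and some compression of the difference is much more likely.

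If the tissues actually contained equal amounts, paired differences should scatter around zero. Uneven fixation could shift individual pairs, but with matched tissue retrieved and stained together, it is unlikely to create or cancel a large, consistent difference across 129 patients.

You should therefore see clearly lower CXCL14 scores in carcinoma than in matched mucosa, with weaker cytoplasmic staining and a smaller proportion of positive cells in most pairs. Some pairs will tie or reverse because tumours vary. The scores will capture the direction of the difference, although their ratio will not measure the fold change in protein.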